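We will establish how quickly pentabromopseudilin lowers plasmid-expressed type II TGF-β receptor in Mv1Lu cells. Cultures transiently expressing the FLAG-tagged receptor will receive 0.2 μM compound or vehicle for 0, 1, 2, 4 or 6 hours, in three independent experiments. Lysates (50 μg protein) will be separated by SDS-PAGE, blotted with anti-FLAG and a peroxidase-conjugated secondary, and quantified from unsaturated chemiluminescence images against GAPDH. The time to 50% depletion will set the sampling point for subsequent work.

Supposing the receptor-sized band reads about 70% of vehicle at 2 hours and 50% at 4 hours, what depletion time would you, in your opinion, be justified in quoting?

The detail a specialist would notice is that the receptor is followed entirely through its tag, with no untransfected lysate listed. Anti-FLAG antibodies can recognise native proteins, so could the band be something else?

For that to mislead here, a native protein would have to run at the receptor's position and rival the signal from a plasmid-driven construct, which is usually much stronger than background. To account for the whole result, it would also have to fall by half within four hours of adding compound. That is an unlikely combination. A faint, unchanging band underneath the receptor is more plausible, but would matter little. If it supplied a tenth of the signal, for example, the receptor would really be at about 44% at four hours, moving the halfway point to roughly three and a half hours. That is within the precision of blot densitometry sampled at these intervals.

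The measurements are otherwise well suited to the question. Time-matched vehicle cultures account for drift in transient expression, GAPDH corrects for loading, and the images are unsaturated. The two readings also agree with a simple exponential decline, since 70% remaining after two hours predicts 49% after four.

I would quote about four hours to 50% depletion of the tagged receptor, relative to vehicle, at 0.2 μM pentabromopseudilin in Mv1Lu cells. Give the spread across the three experiments, and use four hours as the sampling point for subsequent work.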